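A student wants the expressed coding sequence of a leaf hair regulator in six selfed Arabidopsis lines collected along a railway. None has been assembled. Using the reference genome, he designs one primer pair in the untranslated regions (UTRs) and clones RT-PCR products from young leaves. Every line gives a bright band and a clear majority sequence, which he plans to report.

Question 1: Why might those majorities mislead him?

Answer: Homozygous plants can splice duplicated first exons onto shared downstream exons. If the 5′ UTRs differ, his primer may amplify a minor transcript so well that it supplies most clones. Bright bands and consistent replicates cannot exclude this.

Question 2: What should he have done from the beginning?

Answer: After searching the reference for extra exons, including far upstream, he should have amplified every line with two non-overlapping 5′ UTR primers, one near the start codon and one farther away. Each needs a separate reaction with the same 3′ UTR primer. He should clone all sizes and tally about twelve clones per reaction by coding sequence and UTR.

Question 3: When can he report just one sequence?

Answer: He can when both primers support it and no alternative recurs except splice variants, although a divergent copy could remain hidden. Otherwise, he must sequence the locus with its upstream region, trace transcripts to copies or alleles, and report every confirmed form.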